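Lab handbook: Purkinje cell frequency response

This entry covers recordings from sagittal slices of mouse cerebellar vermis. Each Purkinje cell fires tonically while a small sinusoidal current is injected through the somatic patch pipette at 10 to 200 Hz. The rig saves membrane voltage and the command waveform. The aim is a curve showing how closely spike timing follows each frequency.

These data arise as injected current depolarizes one soma once per cycle. Opposite firing phases, which cancel in locking scores, become a concern when an external field drives differently oriented cells whose outputs converge. Pipette injection creates no such opposing populations, so use the standard analysis.

1. Assign each spike a phase θ from the command waveform, since that is the drive.
2. Compute the phase-locking value, |mean(exp(iθ))|, which suits one preferred phase.
3. Apply a Rayleigh test, correcting for multiple frequencies to limit false positives.
4. Plot locking against frequency to show the tuning.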